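A hasty reader sees more PCR signal from a shortened replication origin and concludes that the deletion strengthened it. But the assay samples one spot on a peak of newly copied DNA, and the deletion has dragged that spot nearer the top. Measure at matching distances, and much of the apparent gain can disappear.

Notice that the primers can be identical throughout. Using the same tool on two samples does not guarantee that you have observed the same thing in both.

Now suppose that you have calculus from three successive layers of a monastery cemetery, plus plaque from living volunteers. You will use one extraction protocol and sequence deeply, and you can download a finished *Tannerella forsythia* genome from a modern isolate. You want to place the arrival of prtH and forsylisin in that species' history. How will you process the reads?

You may be tempted to let that finished genome serve as your shared primer pair. Yet it collects reads from whichever close relative a mouth contained. Where the deletion changed the position being measured, passing centuries can change the species being measured. If the older occupants lack a gene, you will announce its arrival when you have really changed organisms. And you have no distance to adjust here, so you must match your samples by identity.

Ancient calculus often holds just such a relative, *Candidatus* Tannerella abscondita. It maps to *T. forsythia* and lacks both genes, whereas real ancient *T. forsythia* carries them. So assemble and bin every sample first, preferring genomes at least 90% complete with under 5% contamination. Cluster them with isolate and metagenomic genomes from across the genus at 95% average nucleotide identity. Pick references afterwards, and follow genes within each species. Because forsylisin assembles poorly, check the reads before you call it missing.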